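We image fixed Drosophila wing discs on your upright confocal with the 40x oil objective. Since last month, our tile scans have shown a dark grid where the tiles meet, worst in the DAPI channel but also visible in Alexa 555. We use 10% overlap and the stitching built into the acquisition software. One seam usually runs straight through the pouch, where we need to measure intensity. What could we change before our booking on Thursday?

My best bet is uneven illumination, with each tile dimmer at its edges. The simplest fix for Thursday is to centre the pouch in a single field and measure that, keeping tile scans for overviews. A late third instar pouch will usually fit at 40x, and if it doesn't, use a 20x or 25x for the whole comparison.

These are the causes I'd consider, likeliest first:

- The optics may have drifted, particularly the 405 nm path, given the recent onset and worse DAPI signal. This needs a facility alignment check, so request it now and send an old and a new scan.
- The settings may have changed. Compare the metadata from a good scan, since a lower zoom includes more of the dim periphery and shading correction may have been switched off.
- The overlaps may be bleaching because they are scanned repeatedly. If so, reduce laser power and averaging.

To tell them apart, clean the objective and take one image of a uniform fluorescent slide in each channel at your usual settings. Lopsided shading suggests misalignment, while symmetrical dark corners suggest ordinary vignetting. If the field is even, take a single image centred on an old seam in your disc. A dark stripe still there means bleaching, and no stripe points to the stitching.

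If you have to tile, try zoom 1.5 with 15 to 20% overlap, and position the grid so that the seams miss as much of the pouch as possible. Save the raw tiles and a flat-field reference for each channel, using the same objective, zoom and pinhole. Subtract the detector offset from both, divide the tiles by the normalised reference, then stitch in Fiji. Blending alone can hide seams while leaving the intensities wrong.

Last month's scans may be recoverable with the BaSiC plugin if you kept plenty of raw tiles. Avoid normalising Alexa 555 to DAPI, because the two channels are shaded differently.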